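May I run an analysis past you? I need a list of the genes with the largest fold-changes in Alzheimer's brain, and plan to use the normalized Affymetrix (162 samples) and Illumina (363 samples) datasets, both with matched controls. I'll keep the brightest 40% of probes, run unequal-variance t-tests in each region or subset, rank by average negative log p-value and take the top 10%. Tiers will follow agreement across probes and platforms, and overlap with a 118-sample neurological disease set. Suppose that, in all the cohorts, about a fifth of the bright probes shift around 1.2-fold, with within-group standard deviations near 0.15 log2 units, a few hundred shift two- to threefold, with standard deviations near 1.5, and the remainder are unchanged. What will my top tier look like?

Let me work out what the ranking rewards. A t-test measures the shift relative to the scatter, so quiet genes could beat genes that move much further. Whether that matters depends on how different the scatter is, and yours differs tenfold.

A 1.2-fold shift is 0.26 log2 units, which, divided by 0.15, is about 1.75 standard deviations. A two- to threefold shift is 1 to 1.6 log2 units, which, divided by 1.5, is only 0.7 to 1.1. With, say, 40 cases and 40 controls in a region, that gives t values of roughly 8 for the small shifts and 3 to 5 for the large ones. Other sample sizes change both values but keep the order.

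Would there still be room for the big movers? You keep 10% of the bright probes, and the small shifters make up 20%, so they can fill the list twice over. The cutoff will fall near the middle of that group, well above nearly all the large changes. Averaging across regions makes lucky exceptions rarer. Agreement across probes and platforms won't help, because the same pattern holds in every cohort, and the neurological overlap can only sort genes that already made the cut.

For the list you want, estimate the log2 fold-change in each region and dataset, combine the estimates while allowing for repeated samples from the same donor, and rank by absolute size. Use a false discovery rate threshold and agreement in direction across platforms as filters. With roughly 80 independent samples per group, the noisy genes have a standard error near 0.24 log2 units, so their shifts are readily detectable.

As planned, your top tier will consist almost entirely of real, reproducible, low-variance changes of about 1.2-fold, and nearly all the two- to threefold genes you are looking for will be missing.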